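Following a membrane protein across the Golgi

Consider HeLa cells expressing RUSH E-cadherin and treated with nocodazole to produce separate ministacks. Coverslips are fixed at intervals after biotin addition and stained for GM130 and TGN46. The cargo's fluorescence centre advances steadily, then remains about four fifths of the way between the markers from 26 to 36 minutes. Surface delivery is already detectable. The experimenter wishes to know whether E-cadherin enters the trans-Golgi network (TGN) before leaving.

A quick verdict of TGN bypass would mistake an average for a location. Release from the ER continues long after biotin is added, and one fifth of the cargo at the cis face with four fifths in the TGN gives exactly this reading. Measuring additional stacks only makes the ambiguous number more precise.

The most useful remedy is time. Follow the cargo for at least 60 minutes, stopping when the ER has cleared and the Golgi remains visible, and see whether it passes a trans marker such as galactosyltransferase.

Next, examine plateau samples by immunogold electron microscopy. Score each cisterna and the tubulovesicular TGN in more than 15 stacks oriented by GM130, looking for enrichment at opposite ends.

Finally, immunoblot a soluble companion reporter bearing a furin site. Predominantly intact protein in cells and solely cleaved protein in medium support a TGN route for that reporter, although furin is not confined there.

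Accept passage when the three approaches concur. Laboratories have not all reached the same answer, so test each new cargo yourself.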